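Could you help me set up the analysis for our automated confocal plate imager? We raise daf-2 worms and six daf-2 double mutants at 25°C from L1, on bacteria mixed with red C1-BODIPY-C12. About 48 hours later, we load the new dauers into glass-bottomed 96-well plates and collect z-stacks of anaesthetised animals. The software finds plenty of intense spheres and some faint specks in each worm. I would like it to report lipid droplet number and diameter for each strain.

The usual pipeline rejects intense objects as gut granules and measures the faint ones, but here that would throw away real droplets. The brightness rule comes from late non-dauer larvae. In newly formed daf-2 dauers fed this dye during development, the bright spheres are predominantly lipid droplets, whichever instrument records them.

1. Match the timing. Stagger the cultures so that every strain is scanned at dauer day 0, and confirm dauer morphology. Droplet size peaks around 32 hours after the shift, so unequal ages can resemble strain differences. Keep supplying dye from L1, because dauers do not eat.

2. Remove any upper intensity limit from object selection. This change matters most. Segment round objects above background, using an exposure that avoids saturation.

3. Add wells of daf-2; glo-4 dauers, which lack gut granules. Give them the same dye, age and acquisition settings as the daf-2 wells.

4. Inspect those wells before processing the rest. If the spheres persist, gut granules contribute little and you can proceed. If they vanish, they were probably granules, and your droplet measurements should come from fixed staining.

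5. Obtain positive evidence. Fixed BODIPY or Oil Red O should reproduce the live pattern and the size differences between strains. You can also look for CGI-58::GFP at the surface of the red spheres. ATGL-1::GFP is less reliable, since it leaves droplets when CGI-58 is missing.

6. Export counts and diameters per animal, and compare strains across independent cultures. Call the objects "C1-BODIPY-C12-labelled lipid droplets", giving the stage and feeding method.

The support for this assignment is limited, and the mutant check is qualitative, so say that most objects are droplets without attaching a percentage. Repeat the control wells if you move to older dauers, starvation or pheromone induction, or Nile Red.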